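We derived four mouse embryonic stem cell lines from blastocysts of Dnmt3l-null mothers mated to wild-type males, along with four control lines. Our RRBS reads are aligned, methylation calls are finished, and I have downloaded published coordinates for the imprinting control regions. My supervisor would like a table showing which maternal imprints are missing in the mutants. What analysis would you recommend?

RRBS reads come from short restriction fragments, so coverage forms islands. Published boundaries are approximate, and an island of imprinted CpGs can sit just outside them. Strict overlap can therefore make a deeply sequenced locus look empty.

Begin with a genome-wide test, requiring at least 20 reads in every line, a change of at least 25 percentage points and q ≤ 0.01. Then, crucially, plot all covered CpGs across each locus, its internal gaps and 1–2 kb flanks.

Wherever controls sit near 50% and your mutants consistently lose most methylation, join the neighbouring intervals or move the edge to the adjoining run's last CpG. Go no further than the pattern and reads support.

Using identical boundaries for all eight lines, average 100 × methylated/total reads over every adequately covered CpG, including nonsignificant ones. Your table should give original and revised scores and site counts, with controls still near 50%.

Expect few revisions. This practice rests on limited evidence and can inflate loss when the same samples set the boundaries, so verify important changes in independent lines.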